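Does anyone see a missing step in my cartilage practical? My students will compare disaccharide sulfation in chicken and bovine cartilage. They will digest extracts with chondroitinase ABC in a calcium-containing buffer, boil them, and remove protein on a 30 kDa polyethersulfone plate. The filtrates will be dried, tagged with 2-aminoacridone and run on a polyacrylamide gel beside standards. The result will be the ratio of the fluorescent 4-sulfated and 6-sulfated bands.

Nothing is missing. Digests like yours call for EDTA and a cellulose plate when they go to amide-column LC-MS. Hands-on experience there is that separation fades without EDTA, and that polyethersulfone releases PEG-like polymers into water/acetonitrile, which can suppress electrospray. Your students will separate the sugars in a gel and measure fluorescence, so their samples never meet a column, LC plumbing or an ion source. Boil the digests, use the plates you have, and let the class label them and measure the band ratios as written.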